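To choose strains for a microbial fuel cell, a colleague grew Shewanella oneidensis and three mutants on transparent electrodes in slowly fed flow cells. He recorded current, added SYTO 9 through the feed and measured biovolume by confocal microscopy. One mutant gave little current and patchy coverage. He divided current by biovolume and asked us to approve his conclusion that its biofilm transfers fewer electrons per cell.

We could not approve it yet, because the denominator may include cells that never attached. Slow feeding leaves them on the electrode, and SYTO 9 labels them even when dead. An attachment defect could therefore pass for an electron transfer defect. If half the biovolume were loose and contributed no current, the attached cells would appear half as productive as they are. The actual share is unknown and needs checking.

We asked him to find a flush on spare wild-type electrodes, increasing the flow until nothing drifts and biomass holds steady without peeling. Every channel should then receive that rate for the same time, in complete medium at growth temperature, with the same fields viewed before and after.

Back at the normal feed rate, he should let the current settle and record it again, then stain with SYTO 9 plus propidium iodide. The new ratio should use retained biovolume with intact membranes. If almost none remains, he should report poor retention on the electrode and leave the ratio uncalculated.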